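Size-exclusion chromatography is meant to hand a crystallographer one form of a protein, either single molecules or pairs. But some proteins slowly switch between the two, even in the refrigerator. Leave a purified fraction for days and it becomes a mixture again, which may no longer crystallise.

A physiologist has similar trouble with mouse blood. After two hours on ice, a tube can have lost most of its plasma arginine and gained ornithine, probably through the enzyme arginase. In both cases, collecting the sample didn't stop it changing.

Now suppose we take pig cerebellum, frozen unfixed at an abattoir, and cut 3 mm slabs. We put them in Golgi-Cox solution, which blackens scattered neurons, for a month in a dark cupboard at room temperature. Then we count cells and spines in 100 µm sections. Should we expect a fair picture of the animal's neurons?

Look at that month. Whatever is still active in a specimen goes on working until something stops it. The slab is our tube of blood, its digestive enzymes are the arginase, and intact neurons are what gets used up, probably before the stain arrives. I would suspect sparse cells and bare dendrites, which we might blame on the pig.

Unlike the protein, a neuron can't switch back, and unlike the blood, a slab can't be processed in minutes. We have to slow the damage. Thawed, unfixed human brain digests itself during warm impregnation, showing about a quarter as many neurons as it does near 0 °C. For pig, that needs checking. Put slabs in chilled solution in an ice-water bath for 30 days, with adjacent slabs in the cupboard. If pig behaves likewise, the cold ones should show many more neurons and spines, with somewhat shorter visible dendrites.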